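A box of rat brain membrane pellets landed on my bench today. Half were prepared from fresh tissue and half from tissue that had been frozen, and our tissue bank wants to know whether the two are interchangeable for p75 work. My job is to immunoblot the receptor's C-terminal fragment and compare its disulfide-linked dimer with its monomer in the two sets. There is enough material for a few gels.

These bands arise because SDS separates loosely associated fragments, giving monomer at 25–30 kDa, while pairs joined through Cys257 travel near 50 kDa. Anything stuck in a large aggregate contributes to neither band. That is probably why reductant-free p75-CTF can give a long smear and scant monomer. With plain nonreducing buffer, I could mistake a gel artifact for a storage effect on dimerization.

So I want 1% β-mercaptoethanol in my loading buffer, well below the customary 5%. The link within the transmembrane segment should withstand that while the smear clears. I'll extract on ice with protease inhibitors and 10 mM iodoacetamide, keep heating and bench time uniform, and detect the intracellular domain.

One lab's working concentration may not suit brain membranes. My first gel will hold pooled extract at 0%, 1% and 5%, with gaps between them, and I'll adjust until monomer is distinct and dimer persists. I'll also check that complete reduction removes the upper band. The bank will get a relative comparison, with the reductant percentage stated.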